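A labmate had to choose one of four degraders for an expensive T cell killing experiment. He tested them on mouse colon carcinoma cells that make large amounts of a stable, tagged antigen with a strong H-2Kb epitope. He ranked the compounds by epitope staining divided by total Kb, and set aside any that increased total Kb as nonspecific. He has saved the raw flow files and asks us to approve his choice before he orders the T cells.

Restore the excluded compounds and rank all four by background-subtracted epitope signal before ordering anything. Peptide supply can limit surface class I, so an effective degrader may raise total Kb by supplying more epitope. His filter could discard the best compound, and his ratio divides each compound's induction by its own Kb increase. T cells encounter the complexes on the surface, and the ratio does not count those.

Subtract the fluorescence of stained antigen-free cells, then calculate treated/vehicle for each compound. Compare them from about 30 minutes to a day, including two hours, since an early peak could affect both the choice and when to add T cells.

Judge specificity by staining Kb and Db in expressing and parental cells, with and without each compound. A rise in Kb alone, only in expressing cells, supports peptide supply and should not disqualify a candidate. A rise in parental cells indicates an antigen-independent effect. Rising totals have been shown in only one macrophage line, so these controls must settle the interpretation here. Then take the strongest specific inducer into the killing assay.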